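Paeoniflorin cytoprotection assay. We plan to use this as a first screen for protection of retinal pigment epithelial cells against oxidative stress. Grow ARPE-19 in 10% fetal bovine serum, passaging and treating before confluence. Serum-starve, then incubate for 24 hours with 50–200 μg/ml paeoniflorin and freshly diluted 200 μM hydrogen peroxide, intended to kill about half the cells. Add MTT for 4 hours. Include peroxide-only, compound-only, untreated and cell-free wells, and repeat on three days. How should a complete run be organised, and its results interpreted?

A higher MTT signal with paeoniflorin plus peroxide than with peroxide alone indicates protection. To measure it, seed 96-well plates evenly, allowing six wells per condition, and starve overnight. Apply 50, 100 and 200 μg/ml with matched vehicle, having confirmed that the peroxide roughly halves the signal. After 24 hours, replace the medium with 0.5 mg/ml MTT, incubate for four hours, dissolve in DMSO and read at 570 nm. Subtract cell-free blanks, normalise to untreated wells, and compare doses with peroxide-only, treating each day as one replicate.

Subconfluent ARPE-19 cells are less differentiated and more peroxide-sensitive than mature epithelium, which raises the question of whether culture state could create the effect. However, every group shares that state, so it sets the severity of injury without producing a difference between treatments. Whether the benefit extends to mature epithelium is a question for the next stage.

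Dose-related recovery on all three days, with compound-only wells near 100%, therefore stands as cytoprotection in ARPE-19 and is a positive first screen.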